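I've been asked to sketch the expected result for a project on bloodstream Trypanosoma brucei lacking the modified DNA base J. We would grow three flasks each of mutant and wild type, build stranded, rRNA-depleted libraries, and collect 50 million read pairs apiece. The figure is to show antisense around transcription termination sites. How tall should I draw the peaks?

What I'd be plotting is a mixture of molecular forms, and a change restricted to one form shrinks when the others are counted with it. I remember that in progranulin-related dementia, an antibody that sees both mature and immature glucocerebrosidase can conceal a shortage of the mature enzyme. Depletion is similarly indiscriminate, collecting polyadenylated antisense along with much else. So I should draw an almost flat line, which a reader could mistake for normal termination.

The peaks from J loss show up in poly(A) libraries. Depletion probably buries them under its 10–100 times higher baseline, although it does reveal the broad increase after histone H4v loss. I'll request both stranded preparations from every flask, with ratios calculated within each. If we can fund only one for this mutant, it must be poly(A).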